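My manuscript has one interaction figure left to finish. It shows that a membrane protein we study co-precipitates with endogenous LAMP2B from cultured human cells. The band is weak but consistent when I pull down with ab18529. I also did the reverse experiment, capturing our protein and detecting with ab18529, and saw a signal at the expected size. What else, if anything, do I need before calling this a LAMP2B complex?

You still need to establish which isoform is involved. Both directions relied on ab18529, so they can share one mistake. That reagent can precipitate plenty of LAMP2A, and LAMP2A's companions, such as CD63 and Alix, can then appear as weak LAMP2B partners.

First, run ab18529 and ab18528 pulldowns side by side, with IgG, and probe for both isoforms and your protein. Antibody ab18528 detects LAMP2A with no apparent cross-reaction. If it lights up the ab18529 eluate, your figure shows a mixture. Little is known about how much this varies among lots and cell lines, so you need your own answer.

Next, resolve any mixture by repeating the capture in an exon 9A knockout, which should remove LAMP2A only. Show input lanes proving that LAMP2B and your protein are still expressed. Your claim stands if the interaction holds there and fails in cells without LAMP2B. Another route is to capture tagged LAMP2B, expressed near native levels with its tail unobstructed.

Should you submit with the mixture unresolved, state that the antibody also recovers LAMP2A and leave the isoform open.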